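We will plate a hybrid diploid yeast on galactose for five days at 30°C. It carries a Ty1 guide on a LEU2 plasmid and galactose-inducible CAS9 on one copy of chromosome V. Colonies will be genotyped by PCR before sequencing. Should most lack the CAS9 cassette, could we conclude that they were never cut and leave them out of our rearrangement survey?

Review: These colonies are examined only after long growth under something harmful that they can lose. Such growth enriches whichever cells are relieved of the harm. In dividing T cells carrying an HIV reporter, for instance, viral copies dwindle, probably because cells expressing them are outgrown, so late counts misrepresent what first happened.

The lone CAS9 copy is your burden, and most survivors will indeed lack it. But its absence on day five doesn't show that it never acted. Cutting at repeats greatly increases loss of heterozygosity and aneuploidy, and so probably removes CAS9 itself. Survivors average about three alterations, excluding aneuploidy. Your filter would discard most of your rearranged clones.

Please sequence them, after removing the guide plasmid, and tally the event that eliminated CAS9 separately, since it was selected. Better still, replace the five days with two to four hours followed by glucose. The yield per clone is similar, and survival rises from roughly 0.1% to over 75%.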